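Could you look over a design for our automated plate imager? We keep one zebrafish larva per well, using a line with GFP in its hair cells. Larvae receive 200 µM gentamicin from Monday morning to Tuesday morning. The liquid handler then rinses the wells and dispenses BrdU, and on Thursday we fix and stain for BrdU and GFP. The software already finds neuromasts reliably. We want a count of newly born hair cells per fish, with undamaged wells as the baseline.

Your BrdU arrives a full day after the damage begins. Proliferation peaks about 12 to 21 hours after acute injury, so many precursors have probably completed S phase by Tuesday morning. Their daughters will express GFP but lack BrdU. Undamaged fish keep gaining labeled cells through growth, and the two sets of wells could score alike despite good regeneration. BrdU shares this constraint with EdU, whatever instrument reads it.

Reprogram the handler to dispense BrdU with the gentamicin on Monday, and BrdU alone into baseline wells. On Tuesday, rinse out both and fix a few larvae from each condition to count remaining hair cells. Give the others plain medium until Thursday. Have the software count double-positive cells in matched neuromasts and average per fish. Subtract Tuesday's mean hair cell count from Thursday's totals for an independent measure of regrowth.

Evidence for the missed signal is thin and comes from EdU, so use your first plate to compare BrdU during exposure, after rinsing and throughout. Scale up once damaged wells clearly exceed baseline.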